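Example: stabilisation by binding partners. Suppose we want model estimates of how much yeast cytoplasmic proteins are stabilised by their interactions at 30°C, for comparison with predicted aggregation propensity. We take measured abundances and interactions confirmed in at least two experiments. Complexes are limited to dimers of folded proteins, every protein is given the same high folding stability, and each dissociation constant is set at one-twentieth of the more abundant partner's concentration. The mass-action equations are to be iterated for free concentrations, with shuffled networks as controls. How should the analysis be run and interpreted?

Binding stabilises a protein because only its free, folded form exchanges directly with the unfolded state. If F is the free folded concentration and B the bound concentration, the ratio of folded to unfolded protein rises by a factor of 1 + B/F. The added stability is therefore RT ln(1 + B/F), with RT about 0.60 kcal/mol at 30°C.

Giving every protein the same folding stability might seem to erase important differences. However, intrinsic stability cancels from this increment, and affects the binding equilibria only if an appreciable fraction is unfolded. For stably folded proteins that fraction is negligible, so the common value does no harm.

To run the calculation, put abundances C in common units and set Kij = max(Ci, Cj)/20. Start with Fi = Ci and repeatedly update Fi = Ci/(1 + Σj Fj/Kij), counting two subunits for any homodimer. Continue until the values settle and free plus bound protein matches each total.

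Isolated pairs provide a check on the code. Two equally abundant partners are each 80% bound and gain about 1.0 kcal/mol. A scarce protein with a much more abundant partner is about 95% bound and gains about 1.8 kcal/mol, while that partner gains almost nothing. Additional partners increase the gain with diminishing returns, and competition for them reduces it.

Next, shuffle the network many times while preserving each protein's abundance and number of partners, recalculating the dissociation constants and free concentrations each time. Compute the rank correlation between stabilisation and aggregation propensity in the real and shuffled networks, controlling for abundance.

Report RT ln(Ci/Fi) as each protein's model stabilisation, expecting values from near zero to roughly a few kcal/mol. A positive correlation exceeding those of the shuffles would mean that, within this model, aggregation-prone proteins receive more stabilisation than their abundance and number of partners alone explain.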